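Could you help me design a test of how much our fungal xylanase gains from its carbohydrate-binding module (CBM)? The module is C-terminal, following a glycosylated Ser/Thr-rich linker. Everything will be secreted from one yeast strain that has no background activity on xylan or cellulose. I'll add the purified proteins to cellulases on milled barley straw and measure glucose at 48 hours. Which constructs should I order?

Most people would worry first about contaminating host enzymes, but your strain has none that attack these polymers.

I'd think harder about removing one of two parts that normally work together. The abandoned part can do harm of its own, which then gets counted as the value of the missing one. In bacteria, losing either member of a signalling pair can impair a trait that is normal when both are gone, possibly because the lone partner signals inappropriately.

Your pair is the CBM and its linker. Take away only the module, and the glycosylated tail can leave the enzyme worse on straw than the catalytic domain alone, exaggerating the CBM's benefit, perhaps severalfold. Nonspecific binding is one unproven explanation. Findings differ between labs, so measure the effect for your enzyme.

Order three constructs: full length, one ending just before the CBM, and one ending before the Ser/Thr-rich stretch. For that last one, find the final catalytic helix in a model and keep a few residues beyond it, because cutting too close may destabilise the fold. Measure melting temperatures and work well below the lowest.

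Then titrate each protein, by moles, over at least a hundredfold range with cellulases fixed, and interpolate the doses giving equal glucose. Divide the linker-bearing truncation's dose by the bare domain's to see whether the tail hurts. Divide the bare domain's dose by the full-length dose for the net benefit of CBM plus linker.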